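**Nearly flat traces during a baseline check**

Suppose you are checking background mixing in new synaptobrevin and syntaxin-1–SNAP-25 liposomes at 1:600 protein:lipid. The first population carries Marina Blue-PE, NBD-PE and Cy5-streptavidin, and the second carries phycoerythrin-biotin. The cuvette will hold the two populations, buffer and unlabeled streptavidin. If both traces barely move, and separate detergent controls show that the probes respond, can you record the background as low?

The cuvette contains no activator, so little or no mixing is expected whichever liposomes hold the probes. Placement becomes a concern when soluble synaptotagmin-1 C2AB with Ca2+, or Syb49-93, stimulates the reaction. Reversing the usual placement then lowers both lipid and content signals, and both arrangements must be measured before an amplitude is read as fusion. Here you are only confirming a quiet baseline, and the detergent controls show that the probes work. Keep your usual labeling, make no extra batches for this check, and record the background as low.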